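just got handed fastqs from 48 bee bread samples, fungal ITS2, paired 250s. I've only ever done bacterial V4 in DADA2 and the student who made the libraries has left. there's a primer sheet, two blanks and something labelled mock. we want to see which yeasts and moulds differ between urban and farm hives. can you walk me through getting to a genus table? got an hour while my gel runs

Your V4 workflow mostly carries over, but ITS2 varies in length, so skip fixed truncation and use UNITE. An hour should get you to ASVs, though taxonomy may take longer.

1. Start downloading the UNITE general FASTA for all eukaryotes, since pollen can amplify too.
2. Run cutadapt with the sheet's primers, also removing their reverse complements to catch read-through. The DADA2 ITS workflow has code.
3. Check quality plots, then run Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20. Quality can collapse mid-read in some yeasts and moulds, which then vanish at filtering or merging if the bad tails stay on. Pass the surviving pairs to filterAndTrim with truncLen=0, maxEE=c(2,2), truncQ=2 and minLen=50.
4. Learn errors, denoise, merge and remove chimeras as usual, tracking reads per sample from the raw counts. If merging is poor, trim more gently or use forward reads alone, since long yeast amplicons may not overlap.
5. Run assignTaxonomy with tryRC=TRUE, keep only Fungi and recheck depth.
6. Inspect the blanks, but don't delete everything in them, as abundant taxa leak across. Ask the student or your PI what went into the mock, then check those genera appear.
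7. In phyloseq, use tax_glom at Genus with NArm=FALSE, then export counts and proportions.

Zygosaccharomyces, Starmerella, Penicillium and Cladosporium would all be unsurprising. For urban versus farm, use Bray-Curtis PERMANOVA overall and ANCOM-BC2 for individual genera. Find the sample sheet first, because hives sharing an apiary aren't independent replicates.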